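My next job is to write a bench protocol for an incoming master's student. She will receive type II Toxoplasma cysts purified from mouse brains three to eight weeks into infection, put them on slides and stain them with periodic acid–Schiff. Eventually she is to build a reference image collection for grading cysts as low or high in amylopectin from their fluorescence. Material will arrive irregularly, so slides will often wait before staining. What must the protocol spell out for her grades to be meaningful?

The line that matters most is the one about preservation. If I just write "fix and store", she may look up carbohydrate histology and sensibly choose cold methanol. That advice is meant to keep soluble glycogen from washing away, and it fits starch-like, insoluble amylopectin poorly. These cysts give a weaker signal after fixation and storage in methanol at −20 °C than after paraformaldehyde and cold buffer. In a mixed collection, she could be grading slide handling without knowing it.

I will therefore give her a single route.

1. Deposit the purified cysts on slides, and label each with the preparation, infection week, date and fixative.
2. Working in the fume hood, cover them with 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes.
3. Move the slides into PBS and refrigerate them at 4 °C until staining.
4. Oxidise with 0.5% periodic acid for 5 minutes, then rinse.
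5. Dilute Schiff reagent 1:10 in tap water and stain for 10 minutes in darkness. Wash and mount.
6. Photograph all cysts at one exposure that saturates none of them, and grade them against the same thresholds.

This will let her tell dim cysts from bright ones. I won't print a shelf life, because I can't promise that a long stay in PBS leaves the signal untouched. She should log the staining date so that each slide's age is on record.

She may also come across older methanol series in our freezer. I will tell her that they remain good for following the overall rise and fall during infection, provided each was handled uniformly, but that their intensities must not be merged with hers.

The first sentence on her sheet will read, "Prepare every slide for this collection with paraformaldehyde and store it in cold PBS."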